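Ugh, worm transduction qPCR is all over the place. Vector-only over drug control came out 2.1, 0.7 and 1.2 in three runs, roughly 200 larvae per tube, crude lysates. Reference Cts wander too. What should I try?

I'd change the negative control and switch to purified DNA. If these are schistosome larvae, both reverse transcriptase and integrase inhibitors can leave the vector signal undiminished, so ratios scattered around one, like yours, can occur even when transduction works. Compare against a matched vector dose inactivated at 65°C for two hours instead. In other worms, drug sensitivity needs testing directly.

Wandering reference Cts point to variable input or inhibition. For a quick diagnosis, run leftover lysates neat, at 1:5 and at 1:25 with the reference primers. Each step should add about 2.3 cycles. A smaller first shift means inhibition, while correct spacing with differences between samples means uneven input. If technical replicates differ by over half a cycle at reasonable Cts, check pipetting and the assay itself.

These are the other causes I'd tackle, likeliest first:

- Lysis and recovery probably vary. Use 1,000 to 2,000 washed larvae per tube if you can, digest with proteinase K at 56°C until no bodies remain, and purify on a micro column. Elute in about 25 µl and load equal amounts, say 10 ng by fluorometry. Use low-bind tubes and check discarded washes for larvae.
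- Leftover vector plasmid may swamp both groups. Strong signal in larvae harvested straight after exposure gives this away. Treat the stock with DNase for 30 to 60 minutes at 37°C with magnesium, and wash the larvae at least three times.
- The target may be near the detection limit. With vector Cts above about 33, sampling noise alone can give twofold swings, so use more template or more concentrated vector.
- The drug may not suit the readout. An integrase inhibitor won't block total vector cDNA even in mammalian cells, though switching drug class is no reliable fix in schistosomula.

Next time, split one batch into three wells per condition, include heated vector and untransduced larvae, and run everything on one plate with standard curves. Aim for reference Cts within about half a cycle. If heating abolishes the signal, confirm integration by sequencing junctions between vector and worm DNA. If signal survives heating, suspect plasmid carryover. Should you keep the drug, test the same stocks on HEK293T cells. Inhibition there shows that the reagents work, but not that the drug acts inside worms.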